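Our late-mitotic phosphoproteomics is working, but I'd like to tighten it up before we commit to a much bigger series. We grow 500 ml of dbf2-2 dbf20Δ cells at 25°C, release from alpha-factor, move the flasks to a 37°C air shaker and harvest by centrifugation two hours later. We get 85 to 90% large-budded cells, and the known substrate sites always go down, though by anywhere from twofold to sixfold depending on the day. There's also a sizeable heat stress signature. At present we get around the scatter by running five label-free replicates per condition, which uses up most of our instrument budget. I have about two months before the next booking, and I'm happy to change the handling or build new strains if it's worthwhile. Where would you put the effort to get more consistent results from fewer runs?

I'd fix the temperature shift and harvest first. Half a litre warms slowly and variably in air, and spinning live cells lets them cool, potentially reactivating Dbf2-2 within minutes. Large-budded counts won't reveal either problem.

Shift by adding an equal volume of 49°C medium to a 25°C culture while swirling, then use a 37°C shaking water bath. Rehearse with a thermometer. At harvest, add cold TCA to about 10% straight into the culture, and chill before spinning. Compare old and new handling on three separate days, using a substrate phosphoblot or Phos-tag gel, and score divided nuclei and long spindles.

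Meanwhile, build an auxin degron on wild-type DBF2 in dbf20Δ, since better handling won't remove the heat signature. Try OsTIR1(F74G) with 1 µM 5-Ph-IAA at 25°C, and switch only if arrest and site loss match the ts strain by week six. Don't simply tag dbf2-2 in your current strain: the protein is already weakened, and even one C-terminal miniAID can be lethal in dbf20Δ without auxin. Introducing CDC14-TAB6-1 first keeps such cells alive by loosening Cdc14's nucleolar anchoring, but would compromise both your arrest and your phosphosite measurements.

For inhibition within minutes, cdc15-as1 with 1-NA-PP1 is better, though it acts upstream and affects other Cdc15 targets. If you stay with dbf2-2, include an identically heated DBF2 dbf20Δ control matched for mitotic stage, since control timing can also move your ratios.

Finally, ask the facility about TMTpro. Three or four replicates per condition in one plex, with a pooled reference between plexes, should save runs even with modest fractionation. Blot an aliquot of every sample before submitting it.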